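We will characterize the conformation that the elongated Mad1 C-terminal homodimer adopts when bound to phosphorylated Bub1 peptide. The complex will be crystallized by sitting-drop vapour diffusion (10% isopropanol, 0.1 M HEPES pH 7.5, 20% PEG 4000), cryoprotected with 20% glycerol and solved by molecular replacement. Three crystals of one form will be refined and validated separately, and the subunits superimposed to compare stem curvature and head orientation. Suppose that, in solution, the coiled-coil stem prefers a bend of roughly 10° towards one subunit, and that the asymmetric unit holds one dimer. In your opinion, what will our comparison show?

I start with the dimer in solution, bent by about 10° towards one subunit. Because the chains are identical, either can be on the inside of the bend, but those two versions are the same shape with the labels exchanged. Nothing cancels within an individual molecule.

Next it enters the lattice. Could the bend be averaged away? That would happen if a crystallographic twofold ran through the dimer, or if it packed randomly in both orientations. A whole dimer in the asymmetric unit leaves the chains free to differ, and an elongated, bent molecule will usually fit its packing site one way round.

Could neighbours impose a different bend? Coiled-coils are flexible, so packing, helped by shrinkage on cooling in glycerol, might shift it by roughly a few degrees. To erase the asymmetry, those forces would have to oppose the existing preference almost exactly. I think it likelier that the lattice captures a conformation already well populated. Finally, molecular replacement starts from another model's shape, but refinement should recover this one, since 10° over 40 Å displaces the end by roughly 7 Å.

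I therefore expect an asymmetric dimer, with the stem curved towards one subunit by something near 10°. Superimposing the heads should show similar folds with diverging stems, and superimposing the stems should show different head orientations. All three crystals should agree closely, allowing for swapped chain labels. They share the same contacts, so establishing the exact unconstrained angle would take another crystal form or solution data, but the asymmetry seen here should reflect the protein's own preference.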